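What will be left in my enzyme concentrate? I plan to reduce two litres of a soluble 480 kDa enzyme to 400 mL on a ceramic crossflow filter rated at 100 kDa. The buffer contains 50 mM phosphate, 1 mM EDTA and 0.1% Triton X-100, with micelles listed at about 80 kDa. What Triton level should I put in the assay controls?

Best answer. You're close to deciding whether a molecular cluster passes by setting its mass beside a filter rating. That comparison can fail in either direction, and equally rated filters can disagree.

If you assume passage and the Triton accumulates, your controls will contain too little, and a detergent effect could be credited to the enzyme. For ceramic and Triton that's only a suspicion. Anything from 0.1% to 0.5% is possible.

Retention depends on the device and starting concentration. In spin concentrators, dilute dodecyl maltoside, with 70 kDa micelles, passes 50 kDa polyethersulfone yet collects on 50 kDa cellulose and 30 kDa polyethersulfone, for unknown reasons. So concentrate your 0.1% buffer alone fivefold under identical conditions. Assay feed, retentate and filtrate by absorbance near 275 nm, diluting as needed, and check the balance. Base your controls on that retentate, and confirm the real sample by HPLC, since fouling may raise retention.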